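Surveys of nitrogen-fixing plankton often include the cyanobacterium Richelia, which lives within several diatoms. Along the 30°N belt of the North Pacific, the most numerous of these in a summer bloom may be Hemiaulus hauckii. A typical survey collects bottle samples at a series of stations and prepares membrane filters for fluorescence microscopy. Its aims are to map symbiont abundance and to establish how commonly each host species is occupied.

For H. hauckii, two preparations are required. Its symbionts may lack the familiar orange fluorescence and appear chloroplast-red, becoming invisible on membranes even when practically all hosts contain them. Orange Richelia in neighbouring species does not exclude this possibility.

Use the filters to determine host cells per litre. Determine symbiont content aboard from a gentle net haul at each station, mounted live in seawater on glass. Count cells from numerous chains, then flatten them lightly with the coverslip to separate their contents. Under epifluorescence that admits red light, recognise Richelia by its trichome and terminal heterocyst, regardless of colour. Record absence only for well-dispersed cells, and list doubtful ones separately.

Prevalence is the fraction of scored hosts that are positive. The product of prevalence, mean heterocysts per positive host and host concentration gives heterocysts per litre, provided the ratios are uniform with depth.

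This behaviour may not extend to other regions. Compare filtered, intact and crushed material in each new water mass, and rely on direct counts where the symbionts are orange and the preparations agree.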